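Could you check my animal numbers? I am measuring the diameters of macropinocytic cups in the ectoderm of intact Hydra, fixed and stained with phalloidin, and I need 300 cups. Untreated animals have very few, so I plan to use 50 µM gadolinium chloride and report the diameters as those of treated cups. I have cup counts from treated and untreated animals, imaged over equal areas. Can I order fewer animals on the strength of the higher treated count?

A hasty budget would overestimate the yield if it used those counts to predict dextran-filled vesicles, because gadolinium enriches cups in intact Hydra without a detectable gain in filled vesicles. You are measuring the cups themselves, however, so your counts come from exactly the stage you need. Whether the cups later close does not affect your yield.

Go ahead with the smaller order. Divide 300 by the mean number of measurable cups per treated animal, round up, and add your usual allowance for mounting losses. Keep the preparation and imaged area the same.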